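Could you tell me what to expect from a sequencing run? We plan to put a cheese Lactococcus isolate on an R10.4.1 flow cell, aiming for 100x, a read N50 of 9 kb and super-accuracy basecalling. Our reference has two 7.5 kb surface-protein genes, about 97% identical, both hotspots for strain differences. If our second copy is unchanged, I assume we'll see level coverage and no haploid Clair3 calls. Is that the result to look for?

You would probably see that, but consider what else could produce it. You have two near twins, each liable to change a lot, and you are identifying their fragments by likeness alone. Enough change lets a fragment resemble the wrong twin. If fragments travel in both directions, the totals stay steady while the contents are scrambled.

In your case, reads from the first gene could pile onto the second and water down its real SNPs. A haploid caller facing a split vote may report nothing, so you could describe an altered protein as unchanged. Longer reads ought to help, but a 9 kb N50 doesn't tell you how many actually cross the gene.

Level coverage and an empty call list therefore cannot prove identity in a repeat this variable. Open the base counts for both genes. An unchanged copy should show almost uniform reference support, whereas mixtures well above single-copy noise suggest mismapping, especially if one allele belongs to the other gene. Try Medaka with the matching model too, as there is a little evidence that it recovers these SNPs. Then select and count the reads running well into unique sequence, preferably at both ends, and make a consensus for each gene. Call the second copy unchanged only if those reads agree with one another and with the reference.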